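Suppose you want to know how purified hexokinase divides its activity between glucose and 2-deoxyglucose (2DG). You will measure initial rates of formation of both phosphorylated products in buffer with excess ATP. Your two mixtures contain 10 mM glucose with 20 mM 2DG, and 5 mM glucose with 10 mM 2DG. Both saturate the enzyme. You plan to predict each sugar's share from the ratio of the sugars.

When does reasoning from the ratio mislead?

It misleads about neuronal survival. In mouse hippocampal cultures held at 1:2 glucose to 2DG, death rises as both concentrations fall below 10/20 mM, despite there being less inhibitor.

Does that apply here?

No. The enzyme is purified, so there are no cells to die. Each sugar's share depends on its relative concentration and the enzyme's preference for it.

What should you do?

Go ahead with the ratio. Expect the same split between products in both mixtures and, at saturation, about the same total rate.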